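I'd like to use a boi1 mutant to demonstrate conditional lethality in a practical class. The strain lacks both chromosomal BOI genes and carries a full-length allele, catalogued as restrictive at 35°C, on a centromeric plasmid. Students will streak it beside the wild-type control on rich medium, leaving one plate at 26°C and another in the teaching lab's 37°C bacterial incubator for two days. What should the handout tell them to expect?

Plasmid loss on rich medium is the usual worry, but this plasmid carries the only BOI gene, so cells that lose it can't take over the streak.

The weak point is that you are substituting a stronger treatment for the specified one and counting on the same effect. Stress does two things to a cell: it damages components, and it sets off adjustments. If the adjustments gain ground faster than the damage, a little more stress brings relief.

Here the vulnerable component is the mutant Boi1 protein, and the extra two degrees may bring it enough help to work. Your students could well find healthy streaks on both plates and decide that the strain was mislabelled or had reverted.

Don't promise them an empty sector at 37°C. Several full-length boi1 mutants that fail at 35°C grow quite well there, possibly because heat raises the membrane lipid PI(4,5)P2 and so assists their weakened PH domain. Turning the dial higher isn't a dependable fix.

Set an incubator to 35°C and measure the temperature on the shelf the class will use. A week beforehand, spot serial dilutions of your mutant and its control at 26°C, 35°C and 37°C, to confirm how this allele behaves on your medium. Keep it on its present plasmid. The handout can then predict that both strains grow at 26°C and only the control grows at 35°C.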